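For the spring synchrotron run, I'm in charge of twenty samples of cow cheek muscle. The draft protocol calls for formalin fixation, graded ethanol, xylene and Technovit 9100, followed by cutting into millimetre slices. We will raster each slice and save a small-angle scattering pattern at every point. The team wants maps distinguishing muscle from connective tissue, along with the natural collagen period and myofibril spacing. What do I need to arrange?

I should put one spare cheek through the complete protocol before committing the twenty. Technovit 9100 removes collagen's meridional peaks, while the equatorial myofibril peaks come through broadened at about 1.4 times native q. As drafted, we would miss the connective tissue, get no collagen period, and measure muscle spacings about 30% too small. Collagen's toughness is no guide, and neither is ethanol alone, which spares its higher orders and removes the muscle peaks. Very little tissue lies behind this knowledge, which is another reason to see it in ours.

First, I'll cut three neighbouring pieces, each crossed by a visible white seam. I'll leave one unprocessed, pull one out after xylene, and embed the last.

Second, I'll scan all three at the thickness and exposure planned for spring, with enough q range to catch displaced peaks. The unprocessed piece matters because post-mortem muscle sometimes has no myofibril peaks to begin with.

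Third, I'll sum the meridional and equatorial profiles and look before fitting. I expect collagen peaks after xylene and none after embedding. The resin might mask the signal or the fibrils might become disordered; the cause is unknown. In neither case would I call the seam diseased or collagen-poor.

Fourth, I'll fit the embedded muscle pair with two Gaussians, trying 1.4 times my reference positions as initial guesses. The (1,1) centre divided by the (1,0) centre should be near √3. I'll calculate d = 2π/q and label those spacings as changed by processing.

If the team insists on blocks, osmium staining with epoxy keeps strong collagen peaks, though it shortens the period by about 3.6%. It would need its own test piece.

They asked for natural dimensions, however, and refrigerated formalin holds the collagen period within 0.25% over 72 hours while keeping muscle peaks near native. I'll time collection to fit that window and scan all twenty fixed, unembedded and sealed against drying.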